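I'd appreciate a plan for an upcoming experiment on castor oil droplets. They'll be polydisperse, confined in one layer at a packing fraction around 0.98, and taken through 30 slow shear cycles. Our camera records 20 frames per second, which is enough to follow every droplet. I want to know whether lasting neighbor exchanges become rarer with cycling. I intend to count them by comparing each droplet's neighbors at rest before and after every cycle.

Your approach suits the question. The exact contact length at which an exchange starts matters when you set a vertex model's cutoff to predict yielding, or when you claim a physical threshold. In dense layers the classical cutoff misses yield values and needs calibrating. You are comparing resting neighbors, however, and those lists are the same whatever length a contact had when it began to collapse.

1. Choose a reference frame at the same point in every cycle, once the droplets have settled. Use the same waiting time throughout.
2. Segment the droplets and carry their identities through the intervening frames. Exclude any whose neighbors leave the field of view, because these would look like lost contacts.
3. List the pairs sharing a contact in each reference frame. Hold your lighting and contact definition constant, and compare repeated images of an unsheared layer to see how often segmentation alone changes the list.
4. Compare consecutive lists. Count one exchange when, within a group of four droplets, one pair loses its contact and the other pair gains one. Tally more tangled changes separately as contacts lost and gained.
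5. Inspect a selection of detected events by eye to catch identity errors. An exchange that reverses within a cycle won't be counted, which is appropriate because you want lasting changes.
6. Divide each count by the number of droplets tracked, and plot the result against cycle number.
7. Measure packing fraction in every reference frame. Denser layers need more elongation to yield, so you will want to know whether packing drifts alongside the count.
8. Repeat with independently prepared samples at the same amplitude and speed, treating each sample as one replicate.

Go ahead with your present camera and the before-and-after count, and conclude that lasting exchanges become rarer if the decline exceeds the counting noise and holds across samples.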